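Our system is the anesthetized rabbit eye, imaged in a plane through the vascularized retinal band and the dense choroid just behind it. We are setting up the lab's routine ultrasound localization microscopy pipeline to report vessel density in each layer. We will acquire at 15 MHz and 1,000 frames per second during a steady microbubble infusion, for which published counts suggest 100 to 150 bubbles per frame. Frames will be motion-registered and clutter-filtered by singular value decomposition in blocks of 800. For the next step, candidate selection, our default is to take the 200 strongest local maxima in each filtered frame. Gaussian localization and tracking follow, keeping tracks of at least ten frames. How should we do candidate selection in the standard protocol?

At first glance, 200 slots for 100 to 150 bubbles leaves room to spare. But let's see what a retinal bubble has to survive to be counted. Registration should handle most eye motion. The clutter filter may remove it if it's very slow, though no selection rule could bring it back. Then it becomes a local maximum and has to outrank others across the whole frame, including the choroid.

So what is it competing with? The published figure counts bubbles, while we're ranking maxima. The choroid carries most of the eye's blood flow, and I'd expect overlapping echoes there to produce bright interference peaks and sidelobes, along with residual clutter. Those could fill 200 slots even if the published count holds for this eye. A faint retinal bubble could then be well above its own background and still be dropped.

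Would tracking rescue that? Ten frames is only 10 milliseconds, but a bubble hovering around rank 200 would flicker in and out, and its broken track would be discarded. Retinal density would then depend on choroidal brightness, which undermines the layer comparison. And in sparse frames, the quota fills with junk. Tracking should reject random noise, but sidelobes travel with their bubbles and can persist.

Raising the quota would admit more junk, and separate quotas would partly preset the densities we're trying to measure. We haven't measured the competition, but we can cheaply remove it.

I'd therefore have the protocol segment retina and choroid and accept every bubble-shaped maximum above a local noise threshold, with no fixed count. Set each layer's threshold from identically processed pre-contrast frames, so that they yield almost no ten-frame tracks. Then check in the first eye that choroidal bubbles are separable, and lower the infusion rate if they aren't.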